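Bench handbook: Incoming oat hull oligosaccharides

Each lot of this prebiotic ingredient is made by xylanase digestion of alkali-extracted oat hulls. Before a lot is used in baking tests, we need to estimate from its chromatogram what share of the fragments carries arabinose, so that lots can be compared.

1. Digest one aliquot with GH51 arabinofuranosidase and another with GH62 (each 2 μM, 24 h, 21 °C), keeping a third untreated. In grass xylan fragments, one or more GH62 enzymes miss single arabinoses on neighbouring xyloses that a GH51 can remove, so GH62 alone risks an undercount.

2. Include known fragments with isolated and neighbouring arabinoses, as experience differs among labs. Infer spacing only if GH51 digests both and GH62 leaves just the neighbouring pair.

3. Count every peak that either enzyme cleaves towards the lot's arabinose-bearing share, since cleavage by one is sufficient.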